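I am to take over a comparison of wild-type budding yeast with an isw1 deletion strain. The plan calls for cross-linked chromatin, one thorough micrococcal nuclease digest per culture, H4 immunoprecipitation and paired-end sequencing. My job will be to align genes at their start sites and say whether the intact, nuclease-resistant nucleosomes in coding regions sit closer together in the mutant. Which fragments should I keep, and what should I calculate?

These reads arise when the nuclease cuts linkers and leaves about 150 bp protected by each intact nucleosome. In cross-linked yeast, light digestion also releases histone-associated pieces under 140 bp from many apparently empty promoters, so I would need to profile those separately before calling a promoter histone-free.

My question, though, concerns the spacing of resistant nucleosomes, which is exactly what the ordinary window captures. I will keep 140–200 bp fragments, plot their midpoints, and regress peak position on nucleosome number. The slope gives the spacing, and I will compare it between strains.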